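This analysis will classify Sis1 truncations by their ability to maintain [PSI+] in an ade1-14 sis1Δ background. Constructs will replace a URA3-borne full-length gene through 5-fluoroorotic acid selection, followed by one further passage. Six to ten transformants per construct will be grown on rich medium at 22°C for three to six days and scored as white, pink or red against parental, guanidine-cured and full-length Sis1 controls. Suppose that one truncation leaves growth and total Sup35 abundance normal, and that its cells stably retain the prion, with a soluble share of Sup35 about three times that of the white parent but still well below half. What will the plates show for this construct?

Let's follow a ribosome to the premature stop in ade1-14. Whether it reads through depends on how much working Sup35 is available. In our white parent there is very little, so the cell makes enough Ade1 to avoid accumulating red pigment. With three times as much soluble Sup35, termination wins more often and some pigment builds up as the colony uses up the plate's adenine.

Could that make us score a prion-bearing cell as cured? We would need readthrough to fall close to the cured level. Here most Sup35 is still aggregated, and the soluble pool is well under half that of a cured cell, so appreciable suppression should remain. Normal growth and total Sup35 give us little reason to suspect another source of colour change. Since daughters stably inherit the prion, we also expect few red sectors.

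So we should see fairly uniform pink colonies, probably light pink, darker than the parental and full-length controls but clearly paler than the red cured control. The shade will be easiest to judge towards day six. We would correctly classify this truncation as maintaining [PSI+], with a weakened suppression phenotype.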